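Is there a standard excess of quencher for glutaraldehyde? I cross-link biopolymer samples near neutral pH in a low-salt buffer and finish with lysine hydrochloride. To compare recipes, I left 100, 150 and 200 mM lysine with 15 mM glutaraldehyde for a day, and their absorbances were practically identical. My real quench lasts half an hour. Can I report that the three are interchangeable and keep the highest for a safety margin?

Calling them interchangeable would confuse how far the reaction goes with how quickly it gets there. A day gives slow mixtures time to catch up. Your highest dose may actually be the slowest, because the hydrochloride raises the salt concentration along with the amine. Under conditions like yours, coloration may be quickest around 50 mM.

Keep your common day-old absorbance as A∞. Now repeat the experiment in replicate, adding 20 and 50 mM to the range and bringing the stock to your working pH. Include 50 mM spiked with 150 mM NaCl. A shift toward the 200 mM trace shows a salt contribution, though it cannot separate chloride from ionic strength.

Measure clear solutions at 437 nm every five minutes, subtract the baseline, and compute X = A/A∞. Avoid dividing each trace by its own endpoint, which flatters doses that never finish. Keep the concentration with the greatest X at half an hour.

Even then, roughly a quarter of the apparent conversion may remain, so wash afterward. The 50 mM figure has narrow support, and a direct aldehyde assay should overrule color if they disagree.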